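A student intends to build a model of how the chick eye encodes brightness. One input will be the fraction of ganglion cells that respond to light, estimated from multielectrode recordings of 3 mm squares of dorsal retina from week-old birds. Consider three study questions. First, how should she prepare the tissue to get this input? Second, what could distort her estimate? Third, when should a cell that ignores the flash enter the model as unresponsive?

First, she should cut rounded, fold-free pieces, move them gently on a spoon and trim off forceps damage. This is workable, though rounding by itself has no demonstrated advantage.

Second, experience with chick retina is that corners tend to start spreading depression, as does minor injury. A wave can suppress responses across the piece, so her model would inherit too low a responsive fraction.

Third, she should watch for a moving milky front and count a cell as unresponsive only after confirming that the piece gives stable flash responses.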